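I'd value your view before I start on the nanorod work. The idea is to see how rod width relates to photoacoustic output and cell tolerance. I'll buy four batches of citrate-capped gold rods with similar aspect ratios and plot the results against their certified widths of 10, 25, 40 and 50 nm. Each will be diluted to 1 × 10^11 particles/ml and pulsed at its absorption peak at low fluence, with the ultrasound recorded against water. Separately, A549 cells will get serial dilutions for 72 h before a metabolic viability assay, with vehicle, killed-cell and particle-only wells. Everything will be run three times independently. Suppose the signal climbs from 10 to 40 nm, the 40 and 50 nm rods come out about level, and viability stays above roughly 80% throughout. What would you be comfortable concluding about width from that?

The interpretation hinges on whether the two largest batches really differ as labelled. At a fixed aspect ratio, a 50 nm rod contains nearly twice the gold of a 40 nm rod, so level signals need explaining. Commercial batches have size distributions, and their means can depart from stated values. Errors of about 10% in opposite directions would make both roughly 45 nm and erase the contrast, whereas similar errors could not reorder 10, 25 and 40 nm. Such deviations are plausible, and repeating measurements from the same bottles would not expose them. Absorption peaks offer little check because they mainly track aspect ratio.

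A plateau could also arise with correct widths. Larger rods scatter more and have more strongly damped resonances, so absorption grows more slowly than volume. At 1 × 10^11 particles/ml, they may also attenuate light within roughly a millimetre or less, compressing signal differences. Either effect could be large enough to matter here.

The defensible conclusion is that output at equal particle number rises across the three smaller batches, largely as expected from their increasing gold content, and that none greatly reduces A549 metabolic activity over 72 hours at the tested doses. This does not establish a plateau or optimum at 40 nm, or that tolerance is independent of width. Before starting, measure widths and lengths of at least 100 rods per batch by TEM, verify concentrations from gold content, and check signal linearity on dilution. Plot against measured dimensions, treating the two largest batches as one size if their distributions largely coincide.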